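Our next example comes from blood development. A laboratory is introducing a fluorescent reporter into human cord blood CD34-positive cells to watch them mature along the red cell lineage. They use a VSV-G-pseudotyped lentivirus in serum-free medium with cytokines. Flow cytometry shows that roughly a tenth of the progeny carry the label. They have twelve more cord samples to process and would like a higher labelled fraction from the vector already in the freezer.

Run a pilot in which methylcellulose thickens the transduction medium to about 3 centipoise. Culture medium is normally near 0.8, and simply pouring in more vector tends to buy little for what it costs. In NK cells with BaEV-enveloped vectors, thickening improves transduction around fivefold or more, possibly by keeping particles at their receptors longer. For blood stem cells the evidence is preliminary, so you must measure the gain yourself.

Begin with the envelope, because the cells appear to need its receptor. VSV-G is a poor match for NK cells, but either envelope is reasonable for stimulated CD34-positive cells. Titre on the cells you will actually use.

Now comes the step that deserves most care. Polymer grades differ and viscosity climbs nonlinearly, so you cannot borrow somebody else's percentage. Dissolve methylcellulose of about 56 kDa at 3% in basal medium. Make dilutions from 0.1 to 0.8%, and run them and water through a capillary viscometer at 37°C. Divide each flow time by water's and multiply by 0.69 to get centipoise. Then interpolate the logarithm of viscosity against concentration to locate 3 centipoise.

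To find how much stock to pipette, multiply your final volume by that concentration and divide by 3%. Count the liquid arriving with cells and vector. Start with 100,000 cells in 200 microlitres in a 96-well plate, keeping your usual stem cell cytokines. Leave commercial enhancers out. After 24 hours, wash in warm medium and carry on culturing.

Split each pilot cord between ordinary medium and, say, 2, 3 and 5 centipoise, since too much thickening loses ground. Include lower vector doses so that saturation cannot conceal an improvement. Wait about nine days for passively transferred reporter to fade, then record viability, labelled percentage and total live labelled cells. Check that differentiation remains normal. Should you see no advantage, examine receptor expression and remeasure the mixture's viscosity.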